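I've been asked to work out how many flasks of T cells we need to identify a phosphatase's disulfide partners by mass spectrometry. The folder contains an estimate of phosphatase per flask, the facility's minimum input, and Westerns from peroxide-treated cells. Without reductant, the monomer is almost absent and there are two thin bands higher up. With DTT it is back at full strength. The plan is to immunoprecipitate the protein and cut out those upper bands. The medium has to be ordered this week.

The flask count is the required amount of complexed phosphatase divided by the product of phosphatase per flask, purification yield and complex fraction. I was about to set that last term near one. If it is really a tenth, I will grow ten times too few cells.

What supports it? The monomer vanished, but those thin bands gained little of the lost signal. Much of the protein could be sitting at its usual position with a reversible modification that keeps the antibody off. DTT in the tube would reverse that as well as release partners, so the rescue doesn't help me. A ratio within the lane would miss hidden monomer too. I know this behaviour rests on qualitative evidence from one protein, but a diagonal gel will test it before I order.

1. I'll give treated and untreated cells 100 mM N-ethylmaleimide for five minutes before lysis.
2. I'll spike the lysates with ladder, run duplicate non-reducing lanes slowly, and blot one of each to get the fractional monomer loss, L.
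3. I'll excise the remaining lanes and reduce them at 65 °C for 15 minutes, beginning with 500 mM DTT and titrating to a plateau. This matters most, because incomplete reduction could leave monomer hidden.
4. Each strip goes across a second gel under reducing buffer, to be run and blotted.
5. From unsaturated exposures on a common scale, I'll measure the monomer on the diagonal, D, and the summed spots released to that height, C. My complex fraction is C/(C + D), and L minus that roughly gives hidden monomer, provided untreated protein was all detectable monomer.

I also need equal totals in reduced lysates, peroxiredoxin 1 below the diagonal, and reduced samples with and without the blocker to see whether it harms detection.

The fraction will be rough and may miss very large complexes. I'll put it into the flask calculation and add a margin.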